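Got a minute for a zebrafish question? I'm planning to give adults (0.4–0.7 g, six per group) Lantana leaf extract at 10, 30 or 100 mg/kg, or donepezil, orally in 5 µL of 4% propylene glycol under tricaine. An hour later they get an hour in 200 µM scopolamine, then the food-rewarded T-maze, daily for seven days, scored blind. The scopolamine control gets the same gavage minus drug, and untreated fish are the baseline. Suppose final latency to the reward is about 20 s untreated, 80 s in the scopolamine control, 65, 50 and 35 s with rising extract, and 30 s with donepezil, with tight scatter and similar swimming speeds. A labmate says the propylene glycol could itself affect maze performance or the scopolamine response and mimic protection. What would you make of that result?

Each gavaged fish is briefly anaesthetised, receives about 0.2 mg of propylene glycol (roughly 300–500 mg/kg), recovers for an hour and then spends an hour in scopolamine. Some solvent may remain at testing, and a mild behavioural effect is conceivable. However, the scopolamine controls experience the same dose on the same schedule and still take 80 s. The solvent is also constant across extract doses, so it cannot by itself produce the progression from 65 to 35 s. It could contribute to the gap between untreated and scopolamine fish, but that would not mimic protection.

Tricaine and handling might also leave a fish sluggish or reluctant to feed. Recovery from tricaine takes minutes, though, and the maze comes two hours later, straight after scopolamine exposure. Handling is shared across the dosed groups, and similar swimming speeds argue against sedation or stimulation.

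The result would show that the extract dose-dependently reduces the scopolamine-associated deficit in maze performance. It recovers about 25%, 50% and 75% of the 60 s gap to untreated fish, compared with about 83% for donepezil. The matched vehicle control already answers the labmate's objection, so the plan can go ahead as designed.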